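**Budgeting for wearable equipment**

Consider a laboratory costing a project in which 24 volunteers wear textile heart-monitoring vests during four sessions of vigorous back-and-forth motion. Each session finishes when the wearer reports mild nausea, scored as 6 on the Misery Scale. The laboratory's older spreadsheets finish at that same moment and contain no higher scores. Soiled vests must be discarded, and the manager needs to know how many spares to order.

Budget for vomiting. Mild nausea can give way to it within half a minute, even after a long stable spell, and files that end at 6 conceal this.

Across repeated sessions, expect around a quarter of wearers to retch or vomit: 24 × 0.25 = 6 people. That fraction is poorly established and could approach half, so twelve spares is a prudent first order. Revise it by recording events after motion ends, including repeats. Alternatively, finish before nausea, at 4 or 5, although that precaution is unproven.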